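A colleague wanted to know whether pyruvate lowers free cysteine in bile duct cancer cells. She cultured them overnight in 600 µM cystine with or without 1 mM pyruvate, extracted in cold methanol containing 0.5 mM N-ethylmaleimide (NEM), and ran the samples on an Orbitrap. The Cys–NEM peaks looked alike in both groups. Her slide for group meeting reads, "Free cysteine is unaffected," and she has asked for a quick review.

The slide should say "total available cysteine". Pyruvate ties cysteine up reversibly as the thiazolidine 2MTDC, and NEM pulls it back out during extraction, even at this low concentration. Matching peaks are therefore compatible with a real loss of free cysteine.

She needs an NEM-free measurement of 1DC and 3GC, stable thioethers made in the living cell from cysteine and triose phosphates.

1. Seed parallel wells for plain extraction, NEM extraction and cell volume.
2. Incubate 2.5 mM labelled cysteine for one hour at 37°C with 1 mM dihydroxyacetone phosphate for the 1DC standard, and separately with 1 mM glyceraldehyde-3-phosphate for 3GC. Stop each with ten volumes of 80% methanol containing 0.5 mM NEM and 2 mM ammonium formate, pH 7.
3. Rinse the cells twice on ice with ice-cold saline. Scrape each well of a six-well plate into 500 µL of plain 80% methanol, using the NEM solvent only for the total-cysteine wells.
4. Spin at 17,000 × g for five minutes at 4°C and vacuum-dry 350 µL of supernatant.
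5. Redissolve in 40 µL of 80% methanol per µL of cell volume, vortex, respin and transfer to vials. Set aside an aliquot for 2MTDC before spiking equally with the NEM-containing standards.
6. Run alkaline ZIC-pHILIC, monitoring both conjugates ([M+H]⁺ 194.0482, with 1DC slightly earlier), 2MTDC ([M−H]⁻ 190.0180) and Cys–NEM ([M+H]⁺ 247.0747). Match retention and fragmentation to the standards to exclude isomeric carboxyethylcysteine.
7. Divide each conjugate's area by its standard's and report the fold change against controls.

Sequestration appears as less conjugate and more 2MTDC, with Cys–NEM holding up. She should also measure triose phosphates and conjugates in spent medium, because reduced precursors or increased export could mimic it.

Support for this approach is indirect and narrow, so she should verify that the conjugates rise over 50–800 µM cystine and drop with 0.5 µM erastin. They cannot provide concentrations and may miss fast changes.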